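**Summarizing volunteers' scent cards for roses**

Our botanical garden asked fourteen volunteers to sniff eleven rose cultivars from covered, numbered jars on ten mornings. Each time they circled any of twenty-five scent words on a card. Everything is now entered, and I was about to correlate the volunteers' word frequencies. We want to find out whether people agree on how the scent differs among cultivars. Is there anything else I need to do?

**Best answer**

Yes, turn each volunteer's frequencies into distances between roses first. Imagine that one person separates two groups of cultivars with "lemon" and "clove," while another separates exactly the same groups with "fresh" and "spicy." Your planned correlation gives them no credit for that. Adjusting for how often each word is circled overall won't help, as you would still be matching lemon against lemon.

Work through one volunteer at a time. Convert counts to proportions, skipping sniffs where they smelled nothing. For each pair of cultivars, add up the squared differences across all twenty-five words and take the square root. In R, `as.vector(dist(p))` does this when cultivars are the rows of `p`, returning 55 values without the diagonal. Correlate those vectors for every two volunteers and take the mean. Your original calculation is still worth reporting as vocabulary overlap.

Look at heatmaps too. If faint roses versus powerful ones account for most of the structure, repeat the analysis within each group. A high result supports saying that people find the same roses similar, but it cannot show that they experience identical scents.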